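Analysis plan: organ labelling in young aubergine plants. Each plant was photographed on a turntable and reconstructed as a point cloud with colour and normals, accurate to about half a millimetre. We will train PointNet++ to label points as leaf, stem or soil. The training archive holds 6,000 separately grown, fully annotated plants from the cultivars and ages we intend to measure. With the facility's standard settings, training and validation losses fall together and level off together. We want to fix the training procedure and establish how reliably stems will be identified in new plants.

We will keep the standard augmentation, including coordinate jitter at the scale of reconstruction error.

That choice would need revisiting with only a few dozen labelled plants. A network can then overfit badly, probably by memorising where points lie, and held-out loss climbs while training loss falls. If colour and normals are available, jitter of roughly 4-11% of plant height can help even though it obliterates organ shapes. Our archive contains thousands of independent plants, and the losses stay together, so there is no such overfitting to correct.

1. Keep training, validation and test sets separate by plant.
2. Scale each cloud to unit height and compute its normals.
3. For every training batch, draw fresh point subsamples and rotate plants about the vertical.
4. Add Gaussian coordinate noise with a standard deviation of 0.5 mm divided by plant height in millimetres, to training clouds only.
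5. Train with three seeds and choose checkpoints by validation stem F1.
6. Evaluate once on the test plants, reporting each class's F1 and its spread across seeds.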